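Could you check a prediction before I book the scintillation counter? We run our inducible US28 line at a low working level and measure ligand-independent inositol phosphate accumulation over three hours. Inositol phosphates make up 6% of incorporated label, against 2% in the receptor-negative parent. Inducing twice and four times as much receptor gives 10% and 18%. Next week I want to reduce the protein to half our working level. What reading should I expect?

Your signal above background doubles each time the receptor doubles. Subtracting the parental value gives 4, 8, and 16 percentage points at one, two, and four times your working expression.

Predictions for US28 go wrong when expression starts high enough that the response has flattened, probably because something downstream is nearly saturated. Under those conditions, a tenfold loss of protein can leave about half the activity. Your working level lies well below any such plateau, so ordinary proportional scaling is appropriate.

Use predicted reading = background + remaining protein fraction × (current reading − background). That gives 2 + 0.5 × (6 − 2), so expect about 4% of incorporated label, which is half your present receptor-dependent signal.

Run the reduced level, the working level, and the parental cells together in replicate, keeping labeling and accumulation times unchanged. Blot sister wells alongside a dilution series to confirm that the protein really halved, since inducer dose need not track expression. Then subtract background and report the ratio as you normally would.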